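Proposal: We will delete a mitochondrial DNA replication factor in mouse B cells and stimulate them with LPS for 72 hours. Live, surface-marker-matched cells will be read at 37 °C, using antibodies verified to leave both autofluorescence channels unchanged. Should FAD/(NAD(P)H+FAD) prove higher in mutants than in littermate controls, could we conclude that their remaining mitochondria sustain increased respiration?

Review: Antibody spillover is the obvious objection, but the verified panel disposes of it. My concern is that a rule drawn from minutes of inhibition is being applied to days of deficiency. A sudden block acts on the metabolite pools a cell already has, whereas a persistent one may alter the pools themselves. The same number can then describe quite different states.

Here the controls will enlarge the denominator by gaining NAD(P)H as they activate. If the mutants miss that gain, their ratio will be higher, and the authors will credit failing mitochondria with extra work.

Activated B cells with impaired mitochondrial DNA replication can indeed combine near-resting NAD(P)H, a raised ratio and reduced respiration. The mechanism is unproven and other laboratories' findings are mixed, so the authors should test for it. I request resting and activated cells of both genotypes, equilibrated for 45–60 minutes in glucose-free and glucose-containing media, with each channel's median reported. After the baseline, they should add oligomycin, titrated around 10 µM, and follow NAD(P)H until it levels off. A clear rise would support active respiration. A high ratio with a flat response would suggest impairment, to be confirmed by measuring oxygen consumption.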